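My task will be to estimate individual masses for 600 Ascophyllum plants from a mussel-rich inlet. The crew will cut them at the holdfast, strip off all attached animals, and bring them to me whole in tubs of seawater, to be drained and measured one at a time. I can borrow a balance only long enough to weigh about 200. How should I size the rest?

Drying on the way would be most people's first concern, but the tubs prevent that.

I'll have to turn outside dimensions into tissue mass, and such totals mislead when something besides the target contributes. Heating polymer-coated nanotubes can overstate the coating in that way, probably because the tubes burn too. On tagged plants in this inlet, mussels could pad the widest girth, and undoing their threads would break shoots, forcing me to measure at the base.

But these plants reach me harvested and cleaned. The tape will enclose only seaweed, and nothing has to survive until next year.

So I'll use the standard, more precise predictor, length times maximum circumference squared. I'll bundle and measure every plant, weigh 200 spanning the size range, fit log mass against the log of that predictor, and back-transform with a bias correction for the others.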